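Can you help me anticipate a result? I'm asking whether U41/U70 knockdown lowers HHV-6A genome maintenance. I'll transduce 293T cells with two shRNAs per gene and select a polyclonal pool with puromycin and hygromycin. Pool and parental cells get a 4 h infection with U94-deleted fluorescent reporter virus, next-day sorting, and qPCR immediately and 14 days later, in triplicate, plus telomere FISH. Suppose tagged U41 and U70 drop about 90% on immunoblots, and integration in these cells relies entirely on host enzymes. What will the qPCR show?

Viral qPCR counts genomes whatever their physical state. Using it to measure maintenance works best in dividing cells that support little lytic replication, so that unintegrated DNA is diluted while integrated DNA is copied with the chromosomes. If 293T cells replicated the virus extensively, knocking down U41, the single-stranded DNA-binding protein, could lower the signal without affecting integration. However, they are poorly permissive for productive HHV-6A infection and divide roughly daily. Fourteen days should therefore dilute nonreplicating input by roughly a thousandfold or more, so the assay suits these cells. Sorting gives comparable infected starting populations, and FISH checks that the retained genomes are telomeric.

A polyclonal pool could also contain weakly silenced cells, and 90% depletion of tagged proteins leaves room for residual viral protein. That could hide a requirement if small amounts sufficed. Under the stated assumption, however, integration uses only host enzymes, so cells with partial and complete knockdown should integrate equally well. Residual protein limits what a negative result could prove on its own, but does not change the prediction.

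The qPCR should show similar viral copies per cell in the pool and parental cells just after sorting, followed by a substantial fall in both to a similar low, detectable level at day 14. The ratio of day 14 to starting copies should be essentially unaffected by knockdown, and FISH should show telomeric viral signals in a comparable minority of cells in each population.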